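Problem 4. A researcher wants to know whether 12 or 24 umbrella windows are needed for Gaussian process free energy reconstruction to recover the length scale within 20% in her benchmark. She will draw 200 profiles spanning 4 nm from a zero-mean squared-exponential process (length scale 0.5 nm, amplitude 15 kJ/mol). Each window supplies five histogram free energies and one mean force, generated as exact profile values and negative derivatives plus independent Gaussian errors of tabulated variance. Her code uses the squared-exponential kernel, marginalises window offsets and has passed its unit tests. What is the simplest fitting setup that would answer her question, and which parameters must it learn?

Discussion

Start from what generates the data. The profiles come from the same kernel family that the code fits, so its candidate parameters are the length scale, the amplitude and possibly the noise. Twelve windows supply 72 observations per profile, and 24 supply 144.

The likeliest way for a plain fit to mislead would be misspecified errors. In real umbrella sampling, histogram bins and mean forces share a correlated trajectory, and understated uncertainty can be absorbed as spurious short-range structure. Here, however, the errors are independent and Gaussian by construction, with tabulated variances. A fixed diagonal noise matrix is therefore exact, and a learned noise scale would have nothing to correct.

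Next, marginalising the offsets discards the relative heights of windows, which might seem to remove the length information. Each window nevertheless retains four free energy differences and one force. Twelve windows lie about 0.33 nm apart, inside the 0.5 nm length scale, so neighbouring slopes remain correlated and informative. The forces enter through kernel derivatives with the stated negative sign.

Finally, 4 nm covers only eight length scales, and slope variance depends on the squared ratio of amplitude to length scale, so those two estimates will partly trade off. This may limit accuracy even with 24 windows, but that is something the benchmark should reveal. Fixing the amplitude at 15 kJ/mol would flatter the result by supplying knowledge that a reconstruction ordinarily lacks.

She should therefore use her existing code with zero mean, fixed tabulated variances and marginalised offsets, maximising the marginal likelihood over just two parameters, the length scale and the amplitude. She fits each of the same 200 profiles under both designs and compares the fractions of estimates between 0.4 and 0.6 nm, each with a standard error of at most about 3.5 percentage points. Twelve windows suffice if their fraction meets her required success rate. Because the fitted model matches the generator, this setup can be adopted with high confidence.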